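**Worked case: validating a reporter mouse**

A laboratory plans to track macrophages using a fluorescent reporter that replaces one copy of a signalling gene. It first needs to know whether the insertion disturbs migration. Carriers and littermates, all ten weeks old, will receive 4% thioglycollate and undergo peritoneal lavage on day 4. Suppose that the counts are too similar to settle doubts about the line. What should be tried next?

The measurement is a census, while the question concerns movement. A population is set by those who leave as well as those who join, so a change in one flow can disguise a change in the other. Bacteria counted inside macrophages illustrate this: a strain that frequently exits into antibiotic-containing medium seems to have been destroyed by its host cells.

Here the unobserved flow is departure from the peritoneum. If carriers' cells arrive slowly but linger, the line could pass, and every later tracking experiment would follow abnormal cells.

A normal late count can wholly conceal a migration defect, plausibly for this reason, so change the assay. On day 4, randomize each genotype to 1.25 µg of intraperitoneal lipopolysaccharide (LPS) or vehicle, using a batch shown to deplete wild-type macrophages. Count four hours later and compare the fractions retained. Regardless of the result, give 100,000 LPS-unexposed macrophages 18 hours in a transwell, with and without MCP-1. Accept the reporter only when the confidence intervals from both assays lie within equivalence margins chosen beforehand.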